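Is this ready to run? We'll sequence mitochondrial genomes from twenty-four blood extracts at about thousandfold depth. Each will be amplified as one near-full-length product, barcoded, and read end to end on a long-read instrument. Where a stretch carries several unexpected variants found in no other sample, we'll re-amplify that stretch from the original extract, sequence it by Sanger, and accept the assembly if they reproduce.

Random long-read errors are the familiar concern, but that depth should average them out. Your confirmation step does look like a risky one, in which checking one part is taken to vouch for the whole. That fails when parts can have different origins. In a genome joined from separate PCRs, an odd fragment may reproduce because it alone is authentic, while the rest came from another tube.

Such a patchwork needs separately handled fragments, and you have none. Your unusual stretch and the remaining sequence are read on the same molecules from one reaction. A tube swap would move them together, and the distinctive variants would then fail to appear in the extract.

The plan is ready. Repeat the stretch as described, and accept the assembly when its variants are confirmed.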